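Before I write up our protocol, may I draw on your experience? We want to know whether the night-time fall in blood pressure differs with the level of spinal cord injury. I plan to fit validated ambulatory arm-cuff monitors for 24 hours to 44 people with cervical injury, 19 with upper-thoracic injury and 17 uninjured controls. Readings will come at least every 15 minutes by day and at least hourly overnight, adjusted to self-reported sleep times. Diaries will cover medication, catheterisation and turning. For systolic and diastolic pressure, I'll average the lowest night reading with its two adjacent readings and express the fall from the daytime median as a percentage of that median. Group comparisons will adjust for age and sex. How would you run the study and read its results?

My first thought is that catheterisation or turning could trigger dysreflexic surges and hide the fall. But brief surges barely shift a daytime median and would seldom adjoin the night's lowest reading, and your diaries will flag exceptions. That is unlikely to create a group difference.

I'd run it as planned, with the same overnight interval for everyone, and report adjusted differences with confidence intervals. Call the outcome a trough fall, since it runs larger than conventional mean-based dipping. Expect a clear fall in controls, a largely preserved one after thoracic injury and a blunted one after cervical injury, consistent with greater loss of sympathetic control at higher levels.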